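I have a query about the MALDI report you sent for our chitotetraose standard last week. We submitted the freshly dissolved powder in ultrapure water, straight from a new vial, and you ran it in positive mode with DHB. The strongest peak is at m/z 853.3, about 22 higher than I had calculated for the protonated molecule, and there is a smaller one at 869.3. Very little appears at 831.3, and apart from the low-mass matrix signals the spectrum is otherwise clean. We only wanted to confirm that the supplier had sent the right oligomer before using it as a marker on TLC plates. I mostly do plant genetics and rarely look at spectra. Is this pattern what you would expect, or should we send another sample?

Yes, this is exactly what we would expect for chitotetraose, and there is no need to send another sample.

The peak at m/z 853.3 is the molecule carrying a sodium ion instead of a proton, which adds 22 to your calculated 831.3. The smaller peak at 869.3 is the same molecule carrying potassium. Neutral sugars bind these ions much more readily than protons, and traces from glassware, the matrix or the powder are enough, even with ultrapure water.

The mass matches the fully acetylated tetramer. The trimer and pentamer would appear near 650.2 and 1056.4, and loss of one acetyl group would give 811.3, so the otherwise clean spectrum is reassuring, although MALDI does not measure purity quantitatively.

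Go ahead and use it as your TLC marker, and keep the solution frozen in small aliquots so that microbes don't degrade it.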